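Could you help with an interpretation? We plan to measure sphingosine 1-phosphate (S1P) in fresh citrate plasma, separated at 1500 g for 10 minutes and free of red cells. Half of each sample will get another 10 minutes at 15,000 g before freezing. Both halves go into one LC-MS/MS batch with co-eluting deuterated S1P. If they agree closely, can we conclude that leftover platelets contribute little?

Ion suppression is the obvious concern, but your co-eluting standard corrects for it.

More interesting is the very forceful cleanup, since an overdriven step can add back what it was meant to remove. Spinning whole citrate blood at 2000 g or more for 20 minutes can slightly raise S1P, possibly because compressed red cells release it. Findings vary between labs, so anyone treating whole blood that way should check paired samples. If such a gain occurred in your second spin, it could cancel the loss of platelet S1P and produce a false agreement.

That route, however, requires red cells in the tube, and yours are gone before the hard spin begins. It should simply pellet the remaining platelets. Run the comparison as planned; although the red-cell explanation is unproven, close agreement would be good evidence that platelets left by your first spin add little S1P.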